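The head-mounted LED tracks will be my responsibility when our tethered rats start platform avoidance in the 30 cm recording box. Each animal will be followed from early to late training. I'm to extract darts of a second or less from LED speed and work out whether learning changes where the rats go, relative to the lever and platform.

My first instinct is to tag the zones the LED touches during each dart. That only places the fast movement, though. In this task, another second of track at each end can leave a large difference in those tags undetectable and bring out new ones. So I'll tag each dart as lever, platform, both or neither, then repeat with 1 s before and 1 s after included. Neither version gets treated as the truth. I'll compare early with late training under each and write up both, pointing out whichever conclusions move.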